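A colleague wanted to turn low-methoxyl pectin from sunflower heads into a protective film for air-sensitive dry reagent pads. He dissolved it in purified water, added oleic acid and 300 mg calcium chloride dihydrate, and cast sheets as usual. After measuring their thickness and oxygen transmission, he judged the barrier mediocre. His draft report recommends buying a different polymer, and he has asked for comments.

The report dismisses the pectin after trying only one calcium salt, and that salt may have handicapped it. In unbuffered solution, calcium chloride tends to push the pH down to around 3.5. This is pectin's pKa, so about half the potential binding sites remain protonated. Acetate or propionate typically gives pH 4.4–4.8 and less oxygen passage, plausibly because more sites can join the calcium network.

He should repeat the preparation with 381 mg anhydrous calcium propionate, which matches his calcium at 1.27 g per gram of dihydrate. He should add it slowly as a solution to the hot, well-stirred pectin, keep the other ingredients unchanged, and measure the pH after cooling. A reading of about 4.4–5.0 is the aim, and some thickening is normal.

The swap has a mixed record across laboratories, and sunflower pectin may respond differently. He should therefore make fresh chloride sheets too, test several of each at the pads' storage humidity, and compare the products of permeance and thickness. The decision to buy another polymer should wait for that result.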